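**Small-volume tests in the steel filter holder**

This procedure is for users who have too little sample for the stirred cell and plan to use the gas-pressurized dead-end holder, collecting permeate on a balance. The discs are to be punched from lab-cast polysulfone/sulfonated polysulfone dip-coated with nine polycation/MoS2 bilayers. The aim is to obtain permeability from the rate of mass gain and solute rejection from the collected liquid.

Never-dried MoS2 multilayers on this support can partly peel in water, so balance readings can include flow through exposed patches.

1. Build with reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride). It loses less permeability on drying than the free polymer, about 20%.
2. Dry finished discs at 60 °C for 10 minutes before immersion, which largely prevents peeling. Avoid fully dehydrating the support, to guard its pores.
3. Immerse, look for detached film, then load the holder and measure rejection alongside flow, since fast flow alone does not show an intact coating.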